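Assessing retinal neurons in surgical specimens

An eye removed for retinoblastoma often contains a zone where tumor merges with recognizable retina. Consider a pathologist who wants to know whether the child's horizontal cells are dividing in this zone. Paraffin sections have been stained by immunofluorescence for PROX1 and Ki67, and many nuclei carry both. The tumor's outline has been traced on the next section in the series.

A quick count could report tumor cells as dividing horizontal cells, because the proliferating cone precursors of human retinoblastoma can express PROX1. Additional horizontal markers may share this fault, and a neighboring section cannot identify individual cells. Stain nuclei, PROX1, Ki67 and a cone-lineage marker such as CRX together, confirming that the cone marker labels tumor and spares horizontal cells in uninvolved retina. Only PROX1-positive, cone-negative cells are candidate neurons, and their cycling fraction is the number with Ki67 divided by their total. This correction has not been benchmarked, so report the overlap in each specimen.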